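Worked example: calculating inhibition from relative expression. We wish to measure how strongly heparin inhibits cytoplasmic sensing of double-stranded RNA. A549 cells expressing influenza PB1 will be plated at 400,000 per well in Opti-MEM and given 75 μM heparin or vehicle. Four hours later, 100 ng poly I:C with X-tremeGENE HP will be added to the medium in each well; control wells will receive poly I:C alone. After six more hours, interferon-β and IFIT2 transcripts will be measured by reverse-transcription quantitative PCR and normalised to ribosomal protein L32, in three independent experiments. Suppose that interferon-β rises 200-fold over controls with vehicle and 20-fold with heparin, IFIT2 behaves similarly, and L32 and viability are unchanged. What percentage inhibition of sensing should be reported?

Poly I:C reaches the cytoplasmic sensors RIG-I and MDA5 only if the transfection reagent carries it into the cell. Delivery depends on charge: the cationic reagent binds the negatively charged RNA, and the complexes attach to anionic cell-surface molecules, including heparan sulfate. Heparin is a very highly charged polyanion. It can displace nucleic acids from cationic carriers and compete with the cell surface for the complexes.

Could enough be present to matter here? Taking a rough molecular mass of 15 kDa, 75 μM heparin is about 1 mg/mL. In a well holding around 1 mL, that is roughly a 10,000-fold mass excess over the 100 ng of poly I:C. The heparin is still in the medium when the complexes are added, so a severe loss of delivery is expected, and only in the treated wells.

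The arithmetic gives (200 − 20) ÷ (200 − 1) × 100, or about 90% less interferon-β induction. However, reduced delivery alone could produce all of that decrease. IFIT2 would fall in parallel because it depends on the same stimulus. Stable L32 and viability argue against general toxicity but say nothing about uptake, and the controls given poly I:C alone do not measure heparin's effect on the transfection complexes. Three repeats would reproduce the same interference.

To test sensing itself, wash away extracellular heparin and introduce poly I:C by electroporation, confirming with labelled RNA that both groups receive comparable amounts. A reporter mRNA transfected with X-tremeGENE HP, with and without heparin, would help show how much delivery is lost under the original conditions.

No percentage inhibition of sensing can be reported from this experiment. Report that heparin reduced interferon-β induction by about 90% after poly I:C transfection, with blocked delivery as the likely explanation.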